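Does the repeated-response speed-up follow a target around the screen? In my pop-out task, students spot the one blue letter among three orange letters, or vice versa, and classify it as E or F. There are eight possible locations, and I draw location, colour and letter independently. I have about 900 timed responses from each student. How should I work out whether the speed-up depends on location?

Each of your reaction times arises from the current display plus the fading influence of several earlier trials. Those influences need not have the same spatial reach. The latest response can appear confined to its location while responses two or more trials old give a benefit elsewhere. Looking back just once can thus exaggerate specificity.

1. Reconstruct the history before removing any rows. For k = 1 through 8, make R_k +0.5 if the responses match and −0.5 if they differ, and make C_k the equivalent for colour. Store what the current target location contained back then (target, distractor or blank) as P_k, and the target-to-target distance as d_k.

2. Enter all lags of R_k, P_k, their interaction and C_k into a mixed regression on which each student has their own effects. Plot the time saved by repeating, with confidence intervals, by lag and location category.

3. Test the saving at other locations twice, once at lag one and once averaged over older lags chosen in advance, such as 2–4. Test the difference as well. This is the crucial step, because you can call priming strictly location-specific only when both estimates exclude a saving large enough to matter.

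4. Put H = Σ R_k λ^(k−1) g(d_k) in place of the response terms. Here λ, between 0 and 1, sets how much memory survives each trial. Try g = 1 at all distances, g = 1 at zero distance with 0 elsewhere, and the intermediate g = exp(−d/σ). Fit λ and σ for each student by maximum likelihood, then rank the three by AIC.

5. Validate on blocks left out of fitting, and compare predicted savings with observed ones at each lag. The graded rule can rank first while overstating immediate transfer and understating later transfer.

Support for the delayed pattern is still narrow, so let step 3 tell you whether you have it. Crowded displays with unchanging distractors may show little priming past one trial.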